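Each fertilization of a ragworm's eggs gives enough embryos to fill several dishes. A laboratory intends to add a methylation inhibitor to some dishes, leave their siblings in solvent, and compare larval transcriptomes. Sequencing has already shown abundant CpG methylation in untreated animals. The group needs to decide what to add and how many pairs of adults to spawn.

Methylation falls when DNA replicates without its marks being restored. Cytidine analogs cause this by trapping methyltransferases on DNA, which can also injure cells. Loss and injury vary separately among species. Thus Owenia cannot cleave in decitabine, is harmed by 5-azacytidine without measurable loss, and loses just a few percent in zebularine. Nematostella tolerates all three poorly, yet develops normally while losing most of its methylation in GSK-3484862.

It follows that the loss must be measured. Compare several drugs in at least three split crosses, including zebularine (10–100 µM) and GSK-3484862 (about 5 µM, unproven in annelids). Shallow enzymatic methyl sequencing with conversion controls gives each dish a value m = methylated CpG calls / all CpG calls.

Each cross then supplies a difference, m(control) − m(treated). Choose the lowest dose giving consistently positive differences with gastrulation and body plan intact.

If these differences have mean d and standard deviation s, the standard error across n crosses is s/√n. Reaching 80% power at the 5% level requires d ≈ 2.8s/√n. Rearranging, with a small-sample allowance, gives n ≈ 8(s/d)² + 2. Halving d quadruples the first term, so borrowing a large mammalian effect can leave you badly short of crosses.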